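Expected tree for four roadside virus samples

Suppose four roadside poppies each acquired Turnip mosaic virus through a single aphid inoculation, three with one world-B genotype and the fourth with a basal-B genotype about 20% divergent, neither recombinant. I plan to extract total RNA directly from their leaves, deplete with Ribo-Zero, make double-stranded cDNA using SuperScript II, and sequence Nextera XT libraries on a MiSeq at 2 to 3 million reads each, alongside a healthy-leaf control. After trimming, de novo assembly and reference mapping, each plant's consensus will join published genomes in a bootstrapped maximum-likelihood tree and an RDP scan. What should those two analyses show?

Each plant starts with one nonrecombinant genotype, and the narrow bottleneck of aphid transmission is followed by only modest mutation within the host. Its consensus should therefore closely represent the infecting virus. Coverage is unlikely to be limiting: even if only 1% of two million reads were viral, reads of around 150 bases would cover the roughly 9.8 kb genome about 300-fold.

One possible source of false recombination is template switching by SuperScript II, or chimera formation during library PCR. A mosaic of the two lineages requires both templates in the same reaction, however, and each plant supplies only one. Reads misassigned between libraries could introduce the other lineage, but they would have to outnumber the true reads over a stretch of genome to change the consensus. Typical misassignment, well below 1%, falls far short, and the healthy-leaf control would help expose heavier contamination.

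A second concern is reference bias. At 20% divergence, basal-B reads may map poorly to a world-B reference, and filling the resulting gaps with reference bases could create an artificial mosaic. De novo assembly largely removes this risk because it recovers the divergent genome independently. Mapping back to that assembly or its closest reference, with unsupported positions left uncalled, should give a faithful sequence.

The tree should place three samples together within world-B, separated by very short branches, and the fourth within basal-B, with strong bootstrap support for both assignments. The branching order among the three near-identical sequences may be unresolved. The RDP scan should find no convincing recombination event, supported by several methods, in any of the four. It may flag some published genomes, since recombinants are common in Turnip mosaic virus, but that would not alter the reading of these samples.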